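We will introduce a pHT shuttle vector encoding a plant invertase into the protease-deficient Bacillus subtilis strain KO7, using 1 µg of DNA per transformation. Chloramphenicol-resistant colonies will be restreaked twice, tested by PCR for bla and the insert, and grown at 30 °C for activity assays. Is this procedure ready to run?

Review: The familiar objection is that unabsorbed DNA on the plate could give false bands, but two restreaks deal with that.

I also considered the host's ancestry, since engineered strains can retain foreign material that is later mistaken for the experimenter's addition. Among protease-deficient Bacillus strains, WB800 and WB800N have a pBR322-derived plasmid in the chromosome, with bla, ColE1, partial tetA and cat sequences. In them, a backbone band proves nothing, and recombination can produce resistance without free plasmid, so the plasmid must be seen directly.

Both errors require old vector DNA in the host. Your strain is KO7, whose deletions are markerless, so it offers neither a bla template nor a resident backbone to recombine with. Resistance and your two PCRs are reasonable confirmation. Run the procedure as written.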